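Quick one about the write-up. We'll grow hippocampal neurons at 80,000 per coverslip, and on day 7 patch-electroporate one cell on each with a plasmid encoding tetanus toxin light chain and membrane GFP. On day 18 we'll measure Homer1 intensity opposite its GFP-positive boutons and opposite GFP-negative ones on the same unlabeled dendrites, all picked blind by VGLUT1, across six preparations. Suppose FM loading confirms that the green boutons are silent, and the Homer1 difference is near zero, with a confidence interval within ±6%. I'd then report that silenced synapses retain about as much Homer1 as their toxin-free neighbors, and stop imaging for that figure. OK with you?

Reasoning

The comparison depends on green boutons being silent while their neighbors are free of toxin. FM loading settles the first part. Could the toxin spread? The light chain alone lacks the heavy chain needed to bind and enter other neurons, so it should stay in the electroporated cell. Membrane GFP labels thin axons well, and with one expressing cell among 80,000, an occasional missed bouton would barely contaminate the control group.

Next I wonder whether a real difference could be masked. Silencing a whole culture can trigger homeostatic changes at all synapses, but one silent axon should remove little of a target cell's input. The dendrites are unlabeled, so the toxin isn't acting on postsynaptic trafficking either. Glutamate spilling over from neighbors, or residual spontaneous release, might help maintain Homer1, but that would be an explanation for the result and would leave the stated comparison true.

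Selection could flatten a difference if sites were chosen by Homer1, because depleted synapses would drop out. Here they are picked blind by VGLUT1, which avoids that problem. Synapses eliminated before day 18 would go unseen, though the claim concerns those present. Receptor content could also change while the scaffold stays constant, but the sentence makes no claim about receptors or strength.

That leaves precision. Six preparations, with comparisons along the same dendrites and an interval within ±6%, give positive evidence that any average difference is small, which is all that "about as much" asserts. Eleven days is also a substantial period for an effect to emerge.

I'm comfortable with this. Report that silenced synapses retain about as much Homer1 as their toxin-free neighbors, give the interval, and stop imaging for that figure.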